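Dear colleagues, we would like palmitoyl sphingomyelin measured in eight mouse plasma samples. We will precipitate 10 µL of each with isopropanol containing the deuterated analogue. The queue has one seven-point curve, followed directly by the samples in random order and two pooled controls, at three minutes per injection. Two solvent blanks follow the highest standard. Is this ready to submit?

Thanks for the details. Carryover from the top standard is what most people ask about, and your blanks cover that.

We also considered your reliance on a single curve. Dividing by a reference works only while its relation to the target stays as it was at calibration. In runs lasting days, a sphingomyelin's response can shift against even its own deuterated analogue, and late results are then wrong in proportion to the change in slope. That is why we calibrate large jobs plate by plate.

Such an error needs time to build up between standards and samples. Your entire queue is nineteen injections, or just under an hour, so every sample already sits beside a fresh curve. Please submit it as written. We will fit the one series with our usual 1/concentration weighting and read all eight samples from it.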